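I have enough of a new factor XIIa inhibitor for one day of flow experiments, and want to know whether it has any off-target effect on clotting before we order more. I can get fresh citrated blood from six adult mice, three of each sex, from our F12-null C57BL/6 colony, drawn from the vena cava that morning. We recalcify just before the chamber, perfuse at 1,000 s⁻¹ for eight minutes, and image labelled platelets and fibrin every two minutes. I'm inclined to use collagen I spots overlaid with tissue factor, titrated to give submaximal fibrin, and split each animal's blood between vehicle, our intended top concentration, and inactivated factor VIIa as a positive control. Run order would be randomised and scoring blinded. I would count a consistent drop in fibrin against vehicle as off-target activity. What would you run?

Using F12-null blood makes sense, because with the target absent, a reproducible drug effect must arise elsewhere. Tissue factor supplies the trigger that this blood needs, submaximal fibrin leaves room to see inhibition, and inactivated VIIa shows that the assay can detect it. Splitting each animal's blood handles differences between mice, while randomisation covers sample ageing.

Volume is much tighter. A mouse gives roughly 0.7 to 1 mL, leaving about 250 µL per condition. At 1,000 s⁻¹, a channel 50 µm deep and 3 mm wide uses 75 µL a minute, or 600 µL per run, so three runs would be impossible. At 0.5 mm wide, it uses about 100 µL per run. You haven't given your dimensions, so this may already be fine.

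The larger risk to your conclusion is a falsely reassuring negative. Factor XIa is a plausible unintended target for a XIIa inhibitor, but without XII it is activated mainly by thrombin feedback. Over eight minutes on tissue factor, that loop may contribute only a small share of the fibrin. If it supplied a tenth, and paired runs varied by a fifth, six mice would probably miss even complete inhibition. Those numbers are guesses, but your positive control would work either way. Substantial inhibition of thrombin or Xa should be much easier to see.

I would run your three arms as planned, in a channel that uses no more than about 150 µL per run, with the tubing volume kept small. Reserve a little compound and pooled leftover plasma for a clotting time triggered by dilute factor XIa, comparing your top concentration with vehicle. A consistent fibrin drop or a longer clotting time would indicate off-target activity, and if neither changes, I would order more.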